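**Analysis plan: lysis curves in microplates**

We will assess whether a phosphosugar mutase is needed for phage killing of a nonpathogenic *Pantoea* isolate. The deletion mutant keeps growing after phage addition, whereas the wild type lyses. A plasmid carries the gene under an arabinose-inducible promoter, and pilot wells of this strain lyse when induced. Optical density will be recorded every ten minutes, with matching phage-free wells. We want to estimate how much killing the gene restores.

Each induced curve arises from two simultaneous changes: more expression and more sugar. Arabinose alone might restore killing, even without a known bypass or measurable polysaccharide recovery. This is untested in our isolate.

We will therefore run wild type, empty-vector mutant and complemented mutant, each with and without arabinose. Killing equals one minus the ratio of blank-corrected curve areas with and without phage. The gene's effect equals complemented killing minus empty-vector killing, both with arabinose. If both strains lyse equally, we will declare the test uninformative and repeat it using a non-sugar inducer.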